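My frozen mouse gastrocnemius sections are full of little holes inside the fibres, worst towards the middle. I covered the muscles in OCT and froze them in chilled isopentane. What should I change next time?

Those holes are almost certainly ice crystals from slow freezing, and the OCT is the likeliest culprit because it insulates the muscle. Next time, blot the tissue dry, avoid saline, and stand it on cork with just a dab of OCT or tragacanth at the base.

Make sure the isopentane is cold enough, too. Chill it in liquid nitrogen until white solid forms on the bottom (about −150 to −160°C), then plunge the muscle for 20 seconds, swirling gently. Recool between samples.

Transfer to dry ice with precooled forceps and store at −80°C, since even brief thawing can cause holes.

For your existing blocks, thawing completely and refreezing properly often improves morphology. Try a spare first, and be cautious about measuring fibre size afterwards.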